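Wells of hormone-starved prostate cancer cells can glow brighter with the viability dye resazurin after anti-androgen treatment, although they hold no more cells. From my reading, each cell seems to convert more dye, possibly through cytoplasmic enzymes. An inhibitor ends up looking like a growth stimulant.

I also read about MG132, which blocks protein disposal and ought to make an introduced protein pile up. Prolonged high doses can lower it instead, because its transcript declines, and nobody knows why. Both measurements assume that some supporting activity of the cell holds steady, and in both the drug moves it.

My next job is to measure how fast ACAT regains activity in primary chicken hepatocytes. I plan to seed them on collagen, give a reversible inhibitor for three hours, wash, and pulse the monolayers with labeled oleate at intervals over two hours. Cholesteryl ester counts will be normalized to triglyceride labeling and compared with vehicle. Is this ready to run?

I too am treating a contribution from the cells as constant, and if the drug shifts it, I will blame the enzyme. Where those assays rely on dye conversion and transcript supply, mine relies on cholesterol near ACAT. The analogies give no direction, but mammalian lines do. There, inhibition quickly builds up that pool, and esterification overshoots vehicle after washout. In chicken cells I can only suspect this, but it would make me declare recovery too early. Triglyceride labeling says nothing about that cholesterol.

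So the plan needs matched wells assayed with cholesterol in fixed excess. I will lyse them in 2.5% CHAPS with 1 M KCl, add 10 µL to 100 µL of mixed micelles containing 1.8 mM cholesterol, and give labeled oleoyl-CoA for ten minutes at 37°C. K-604 inhibition withstands this handling, but I must confirm that mine does, using unwashed cells at several doses. If substrate accumulates, the pulse should read higher than the micelles, each relative to vehicle. I will take the recovery time from the micelles.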